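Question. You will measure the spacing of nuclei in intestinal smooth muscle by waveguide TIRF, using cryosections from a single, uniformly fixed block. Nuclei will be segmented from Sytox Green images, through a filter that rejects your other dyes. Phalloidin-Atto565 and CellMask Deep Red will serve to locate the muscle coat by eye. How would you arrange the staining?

Model answer. Differences in shrinkage between preparations need not concern us, since all the sections come from one uniformly fixed block.

The choice is whether to combine labels. Probes used together can leave deposits, which surface imaging accentuates and which corrupt measurements in the affected channel. For unknown reasons, phalloidin with CellMask leaves dense spots of actin label on waveguides, so actin measurements call for separate sections.

Such spots may well appear here, but they cannot enter the result. The filter excludes them from the nuclear images, and scattered dots will not disguise a whole muscle coat.

I would therefore stain one section with everything: phalloidin at about 1:100 and CellMask at 1:2,000 for 15 minutes, then Sytox Green at 1:500 for 10 minutes, washing after each step, and measure in the green channel.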